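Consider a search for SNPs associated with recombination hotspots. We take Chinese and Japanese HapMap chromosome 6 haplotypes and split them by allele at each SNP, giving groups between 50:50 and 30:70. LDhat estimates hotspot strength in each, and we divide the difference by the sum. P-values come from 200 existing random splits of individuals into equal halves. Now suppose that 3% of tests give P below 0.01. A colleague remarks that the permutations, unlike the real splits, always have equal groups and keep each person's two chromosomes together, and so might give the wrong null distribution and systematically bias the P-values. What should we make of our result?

A permutation test asks how large a difference arises from arbitrary grouping, so we need to know how much these mismatches change its spread. The variance of a difference scales roughly with the sum of the reciprocal group sizes. That gives 4 for equal halves and 4.76 for a 30:70 split, an increase of about 9% in standard deviation. Under a rough normal approximation, a nominal 1% rate becomes 1.8% at the most unequal split, and about 1.3% across our range.

Pairing matters even less. In these outbred populations, a person's two chromosomes are close to independent draws, so keeping them together is much like shuffling them separately.

We observe 3%, and the two features our colleague identifies would explain only a small part of that excess. We can keep the existing permutations and conclude that groups defined by allele differ in estimated hotspot strength more often than random groups do. The SNPs are candidates for follow-up, bearing in mind that chance alone would supply roughly 40% of the list.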